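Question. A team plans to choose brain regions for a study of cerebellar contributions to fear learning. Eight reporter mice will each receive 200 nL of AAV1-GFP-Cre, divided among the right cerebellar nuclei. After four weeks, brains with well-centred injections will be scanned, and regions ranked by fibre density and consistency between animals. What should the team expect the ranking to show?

Model answer. The ranking treats everything detected as coming from one source, although the detected material has had the opportunity to move. A lasting signal reveals little about how it arrived, so imports get assigned to the wrong origin. Resistant citrus shoots grafted onto infected roots can similarly test positive for bacterial DNA in their stems, probably because the roots keep supplying bacteria and even dead ones register.

Here the hidden supplier would be neurons infected outside the cerebellum. Expect genuine targets, such as the contralateral red nucleus and motor thalamus, but at this volume quite possibly dense fibres in the right central and basomedial amygdala too. The team could build its fear study on a false connection.

Even a contained-looking injection can directly infect the parabrachial nucleus, which projects to the amygdala and reuniens. Virus probably flows there along the superior cerebellar peduncle. This can recur in every mouse, so consistency is no protection.

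The team should use smaller, dorsal injections and examine the whole right parabrachial nucleus, including its external lateral part. It should exclude mice with substantial infection there or robust labelling of parabrachial outputs, and require retrograde confirmation before selecting the amygdala.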